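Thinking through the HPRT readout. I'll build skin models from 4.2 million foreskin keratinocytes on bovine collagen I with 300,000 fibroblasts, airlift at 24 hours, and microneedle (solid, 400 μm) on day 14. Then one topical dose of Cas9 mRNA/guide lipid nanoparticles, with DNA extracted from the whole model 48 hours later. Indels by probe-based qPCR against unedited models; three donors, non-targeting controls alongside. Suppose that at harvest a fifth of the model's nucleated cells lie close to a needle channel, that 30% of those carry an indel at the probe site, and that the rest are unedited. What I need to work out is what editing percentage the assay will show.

The obvious figure is 0.20 × 0.30 = 0.06, or 6% of cells edited. Extracting the whole model dilutes the 30% near the channels with DNA from everything else.

The assay counts alleles, so copy number could change that. HPRT is X-linked and foreskin keratinocytes are male, which makes one edited cell one edited copy, with no halving needed. Fibroblasts are only about 7% of the cells seeded. Even if they were female and unedited, that proportion would only bring the figure down to roughly 5.6%.

Could using cultured skin distort it? These models generally have a leakier barrier than real skin and may take up nanoparticles differently. That would influence how many cells get edited, and would matter if I were predicting editing in a patient. Here, though, I'm measuring the model itself, and its barrier and uptake are already built into the supposed fifth and 30%. No difference from real skin can alter the share of edited copies in that extract.

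For the readout, indels that prevent probe binding leave about 94% of the wild-type signal after normalisation. That is a shift of roughly 0.09 cycles, so I'll average replicate wells and expect individual donor estimates to scatter. Non-targeting controls should centre on zero.

The simple calculation holds, and the expected reading is about 6% editing across the whole model.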